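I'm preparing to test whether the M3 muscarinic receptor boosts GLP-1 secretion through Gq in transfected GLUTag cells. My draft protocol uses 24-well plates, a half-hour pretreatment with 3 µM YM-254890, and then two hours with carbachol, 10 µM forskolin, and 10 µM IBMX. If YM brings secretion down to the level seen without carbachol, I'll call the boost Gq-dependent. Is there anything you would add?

Replace forskolin/IBMX with 300 nM phorbol 12-myristate 13-acetate (PMA). YM suppresses forskolin/IBMX-evoked secretion strongly at 3 µM and still does so at 100 nM. Your criterion could therefore be met with the boost intact: a 50% increase followed by a one-third overall loss lands exactly at the starting level. PMA acts downstream of Gq and gives roughly fourfold stimulation that YM does not detectably reduce.

First, titrate YM against carbachol-evoked calcium flux, beginning around 100 nM. Use the lowest near-maximally blocking dose, and confirm that 15 mM KCl still raises calcium normally.

Next, incubate M3 and empty-vector cells for two hours in 1 mM glucose with buffer, PMA, or PMA plus carbachol, each with and without YM. Verify that YM spares PMA alone and that carbachol still adds a boost. If the boost disappears, pilot the less tested 50 mM KCl.

Finally, work out 100 × (PMA plus carbachol / PMA alone − 1) within each pretreatment. A consistently smaller boost under YM across independent experiments supports Gq dependence.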